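Maltose-binding protein closes around its sugar like a clam. Purified from mammalian cells, it can arrive already shut, probably around a host molecule that survives washing. Adding maltose then changes nothing, and distances recorded for the "empty" protein really describe the closed one.

Bacteria given yeast extract pose a similar problem. An experimenter adds acetate to see how much butanediol they make from it, but the extract feeds production too, so even acetate-free flasks read high. In each case, leaving something out does not guarantee that its equivalent is absent.

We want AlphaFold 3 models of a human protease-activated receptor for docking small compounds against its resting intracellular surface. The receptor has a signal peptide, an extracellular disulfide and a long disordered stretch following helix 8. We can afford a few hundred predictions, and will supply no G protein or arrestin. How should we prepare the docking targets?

The job assumes that a site is vacant because no occupant was supplied. If the system has a substitute available, the supposed resting state can be an engaged one.

- The omitted maltose or acetate corresponds to the omitted signaling partner.
- The host molecule or extract corresponds to the receptor's own tail.
- The shut protein or productive control corresponds to a cavity that is probably too open.

Docking could therefore favor compounds too bulky for the resting receptor. Unlike a medium ingredient, though, this substitute is written into the sequence.

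AlphaFold 3 can lodge the tail in the effector cavity despite low confidence, and erasing its atoms leaves any helix displacement intact. Submit the mature sequence cut just after helix 8, and generate five models from each of 20 seeds. Verify that helix 8 folds, try a second boundary, and run the full length for comparison. Because cutting doesn't guarantee closure, choose targets from the truncated ensemble by their agreement with experimental inactive structures.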